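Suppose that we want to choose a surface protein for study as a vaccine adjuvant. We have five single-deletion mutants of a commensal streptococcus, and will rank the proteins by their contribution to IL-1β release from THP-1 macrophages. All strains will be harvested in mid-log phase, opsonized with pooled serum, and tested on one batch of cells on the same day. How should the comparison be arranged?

Variation between macrophage batches is the usual worry, but a single batch serves every strain here. More troublesome is that we will rank by a total response, which can reflect quantity as well as potency. Whenever a score depends on how much material is present, samples with more of it can seem to differ in kind. In super-resolution microscopy, for example, a scarce protein gives a speckled image that probably weakens its correlation with a marker, so a rise in abundance can pass for a change of location.

Here the quantity is the number of bacteria ingested. A deletion that encourages phagocytosis could hide a loss of potency and send our best candidate to the bottom of the list. One that hinders phagocytosis could promote a poor candidate.

The same multiplicity of infection can thus deliver different intracellular doses. Test every strain alongside the parent, both with and without opsonization, which can raise uptake unequally and can itself lower IL-1β. Spin the bacteria onto the cells, allow 30 minutes, and apply antibiotics for an hour, confirming that they kill each strain. Wash, lyse and count colonies, keeping parallel wells for later cytokine and counts.

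Because external bacteria can also provoke release, include wells with cytochalasin D and verify by plating that it stops ingestion. If release is unchanged, do not invoke uptake. If it falls, titrate the inocula and rank the mutants at matched intracellular loads.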